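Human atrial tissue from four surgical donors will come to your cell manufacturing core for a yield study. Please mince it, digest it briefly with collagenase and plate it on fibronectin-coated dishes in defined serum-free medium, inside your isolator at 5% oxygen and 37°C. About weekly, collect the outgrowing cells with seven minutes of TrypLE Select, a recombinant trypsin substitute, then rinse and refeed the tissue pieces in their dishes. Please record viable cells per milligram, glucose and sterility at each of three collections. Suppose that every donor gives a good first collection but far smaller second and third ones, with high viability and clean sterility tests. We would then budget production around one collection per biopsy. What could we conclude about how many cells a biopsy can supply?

A smaller second collection could mean that the tissue has run out of cells able to migrate, but we only count cells that leave a piece, attach to the dish and multiply. The first outgrowth does this on fresh fibronectin. Later ones must do it on a surface that has been treated with protease.

TrypLE cleaves proteins after lysine and arginine, so it can attack the coating and the matrix anchoring the pieces as well as releasing cells. Serum would resupply fibronectin and vitronectin, whereas a defined medium may supply little of either. The cells can make some matrix themselves, but we have just removed most of those on the dish. Loosened pieces could also float or be lost in the rinse. All this could reduce later yields in every donor, while the cells that did attach remained highly viable and the cultures sterile.

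Would leftover enzyme keep causing damage? There is no serum to inhibit it, but rinsing and refeeding dilute it greatly, so that is less likely than damage during the seven minutes themselves. Starvation seems unlikely too, since collection lowers demand, the medium is replaced and glucose readings would flag depletion. Oxygen stays at 5% throughout and supports the first outgrowth, so it is a poor explanation for a sudden fall. Four donors agreeing would show that the decline is reproducible, but all four would have had the same treatment of their dishes.

We could conclude only what a biopsy yields under this procedure, which is a lower bound on what it can supply. Loss of the attachment surface is a credible risk, though we cannot say it is likelier than exhaustion. Before budgeting, we should split each donor's pieces after the first collection, reseating half on fresh fibronectin and half, with equal handling, in used dishes. If fresh coating restores yield, we should budget for repeated collections, and if both halves decline, one collection is a reasonable basis for production.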